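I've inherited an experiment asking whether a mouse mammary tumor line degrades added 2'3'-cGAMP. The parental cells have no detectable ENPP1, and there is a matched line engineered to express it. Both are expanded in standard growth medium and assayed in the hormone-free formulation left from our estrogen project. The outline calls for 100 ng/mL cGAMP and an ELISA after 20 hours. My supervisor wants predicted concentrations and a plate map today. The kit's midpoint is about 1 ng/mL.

The prediction depends on which serum is in that formulation, and the recipe specifies 10% charcoal-stripped FBS. My first instinct is that charcoal takes steroids and leaves enzymes, so bovine ENPP1 should wipe out the cGAMP in every well. But total protein tells me little about one enzyme's activity. Stripped FBS can be inactive against cGAMP where ordinary FBS readily hydrolyzes it.

So I'm predicting something near 100 ng/mL for the parental cells at 20 hours, and a clear fall only for the engineered line. If I planned around a few ng/mL remaining, I would underdilute the parental samples by more than tenfold and have to repeat the ELISA.

At the bench, I'll wash off the expansion medium and replace it with the stripped-serum formulation. I need four groups: no cells, parental cells, engineered cells as my positive control, and engineered cells pretreated for 30 minutes with a fully blocking dose of ENPP1 inhibitor. Then I'll add cGAMP, save an aliquot straight away and collect the rest at 20 hours.

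The dilution factor is what I expect divided by the kit midpoint, so 100 / 1 gives 1:100. Every initial aliquot goes on at 1:100, as do the final samples from the no-cell, parental and inhibited groups. For the uninhibited engineered cells I'll load 1:100, 1:10 and 1:2, since I can't tell how far they will go.

Each final value divided by its initial value gives recovery. The share lost to cells is one minus their recovery divided by the no-cell recovery.

I should tell my supervisor that the basis is narrow, covering one supplier's product and giving no exact half-life. Our no-cell wells will show whether this bottle behaves the same way. If they drop, I'll suspect the lot. If they hold and the parental wells drop, I'll look for carried-over expansion serum and try the inhibitor on those cells too.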